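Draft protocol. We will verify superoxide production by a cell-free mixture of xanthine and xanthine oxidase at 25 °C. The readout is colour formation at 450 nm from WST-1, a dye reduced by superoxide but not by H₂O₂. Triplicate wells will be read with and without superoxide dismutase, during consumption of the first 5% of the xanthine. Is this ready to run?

Comments. Substrate exhaustion won't distort rates measured so early in the reaction.

Your inhibitor does replace its target with another oxidant, which can hide a dependence whenever the replacement also drives the readout. Propyl gallate probably does this in starved U2OS cells, supplying H₂O₂ and so increasing filopodia. That system calls for removing H₂O₂ with catalase, adding it to fed cells, and seeing whether catalase abolishes the increase.

For such trouble to arise here, peroxide would have to produce colour, and it doesn't reduce your dye. Dismutation really does remove what you detect, so proceed as drafted.

1. Prepare the wells with and without dismutase, plus blanks lacking oxidase.
2. Start the reaction with oxidase and record the initial slopes.
3. Subtract the blanks, and attribute the dismutase-inhibitable rate to superoxide.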